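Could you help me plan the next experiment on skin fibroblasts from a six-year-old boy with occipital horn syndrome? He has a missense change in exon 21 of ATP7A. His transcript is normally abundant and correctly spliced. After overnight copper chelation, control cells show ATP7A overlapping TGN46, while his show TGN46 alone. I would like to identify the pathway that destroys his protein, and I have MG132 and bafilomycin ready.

Images like yours can arise when ATP7A spreads through the cell, because endogenous staining shows up mainly where the protein is packed into the Golgi. With normal RNA, suspect that before degradation.

Hold the inhibitors and run a Western blot of whole-cell lysates from his cells, healthy fibroblasts and an ATP7A-deleted line, loading equal protein. A normal band means that his protein fails to concentrate in the Golgi, so study its trafficking. A weak or missing band would justify pursuing instability. Few such lines have been characterised, so rely on his blot.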